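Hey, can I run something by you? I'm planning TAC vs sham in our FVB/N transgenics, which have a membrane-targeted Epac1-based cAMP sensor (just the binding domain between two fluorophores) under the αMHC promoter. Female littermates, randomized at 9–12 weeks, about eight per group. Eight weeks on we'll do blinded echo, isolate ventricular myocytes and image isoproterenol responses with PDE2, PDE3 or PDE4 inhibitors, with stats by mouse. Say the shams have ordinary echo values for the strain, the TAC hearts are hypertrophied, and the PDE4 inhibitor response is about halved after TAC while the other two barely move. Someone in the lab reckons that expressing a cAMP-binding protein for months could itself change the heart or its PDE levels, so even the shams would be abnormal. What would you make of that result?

TAC and myocyte cAMP pharmacology were developed on hearts without a sensor, and they assume roughly native cAMP handling. The question is whether these hearts retain it. The construct lacks Epac's catalytic domain, so it cannot activate Rap, leaving buffering as the main concern. With roughly micromolar affinity, it binds cAMP less tightly than PKA does, and it releases it unchanged. It could slow transients, but should barely shift plateaus set by synthesis and hydrolysis.

Months of expression might still cause subtle adaptation, which echo cannot exclude. However, ordinary sham values and the expected hypertrophy argue against substantial disease. Both groups also carry the sensor, so explaining the result would require it to create a PDE4-selective response to pressure overload. That is unlikely.

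The imaging also assumes that the sensor has headroom. Saturation could compress the large PDE4 inhibitor response if TAC cells started higher, but TAC usually blunts isoproterenol responses, and a final forskolin/IBMX maximum would readily show this.

The likeliest reading is that TAC reduces PDE4's contribution to controlling β-adrenergic cAMP near the membrane in these females, with little change for PDE2 or PDE3. This could reflect abundance, activity or localization, and need not mean that PDE4 protein has halved. Sensor expression does not undermine the comparison.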